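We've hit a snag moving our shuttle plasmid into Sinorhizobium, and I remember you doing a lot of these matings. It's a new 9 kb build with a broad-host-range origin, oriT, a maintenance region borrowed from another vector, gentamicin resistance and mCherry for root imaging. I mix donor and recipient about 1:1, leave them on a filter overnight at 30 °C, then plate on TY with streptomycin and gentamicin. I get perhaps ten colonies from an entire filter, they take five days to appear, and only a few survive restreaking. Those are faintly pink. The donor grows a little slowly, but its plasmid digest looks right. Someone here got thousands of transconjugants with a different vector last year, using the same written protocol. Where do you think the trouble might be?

My best bet is the borrowed maintenance region, since slow, pink colonies that fail on restreaking suggest the plasmid arrives but establishes badly. Check its source and sequence the whole plasmid. If it came from a repABC vector, its partition site or antisense RNA gene may be incompatible with a resident megaplasmid, including the essential pSymB in S. meliloti. If it carries a toxin-antitoxin pair, the antitoxin may be truncated or poorly expressed. If it is a type IA partition cassette, ParB can spread from parS and may silence nearby replication or resistance genes. In each case, delete the region or substitute the complete RK2 par locus (parCBA-parDE). To keep a type IA cassette, try flanking it with lac operators and adding lacIq, without IPTG, so that bound LacI can block spreading, though this may not carry over from E. coli.

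Next comes mCherry burden, which could also explain the slow donor and calls for a weaker promoter. Less likely, your gentamicin is too strong for that cassette, so try 15, 30 and 50 µg/ml alongside recipient-only controls.

To separate these, mate last year's vector, your build and a version lacking the maintenance region in parallel, using the same donor strain and washed, log-phase cells. Plate dilutions and count transconjugants per recipient. If the deletion rescues it, you have your answer. If only the old vector works, look at mCherry, the marker and the backbone. If everything fails, check the plates and transfer functions, as DH5α needs a helper such as pRK600.

If you need images soon, put mCherry into pHC60 in place of GFP. It uses tetracycline selection and holds well on roots without antibiotics.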